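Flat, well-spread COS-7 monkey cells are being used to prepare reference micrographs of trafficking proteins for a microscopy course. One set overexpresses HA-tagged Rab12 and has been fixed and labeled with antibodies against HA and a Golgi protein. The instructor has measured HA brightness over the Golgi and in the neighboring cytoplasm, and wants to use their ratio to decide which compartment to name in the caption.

Before fixing, give fresh cells 5 minutes on ice with 40 µg/mL digitonin in acetate buffer, then wash. To see why, let M be Golgi-bound signal and C be cytosolic signal. Direct fixation preserves both, so the ratio is roughly (M + C)/C, or 1 + M/C. Overexpression makes C large whichever end carries HA, pushing the ratio toward one. Draining unfixed cells shrinks C, exposing whatever M survives. This has not worked consistently across labs, so verify against unextracted cells that soluble GFP escapes and the Golgi stays intact.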